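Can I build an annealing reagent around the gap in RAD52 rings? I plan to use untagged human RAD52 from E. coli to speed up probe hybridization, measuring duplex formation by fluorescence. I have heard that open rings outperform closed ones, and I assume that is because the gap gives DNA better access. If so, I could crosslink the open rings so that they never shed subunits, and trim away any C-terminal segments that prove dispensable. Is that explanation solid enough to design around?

No, it is only one possibility. The gap itself may help, but open rings might instead work better because they release more small oligomers. In that case, preventing shedding could remove the advantage you want.

Results also differ between labs, both on ring forms and on stimulation by RPA. In one lab's material, closed rings bind single-stranded DNA about ten times more weakly and anneal it less well, while some preparations elsewhere show only closed rings. Your trimming matters here, because C-terminal deletions can raise the closed share and make a dispensable segment look necessary. SDS-PAGE won't reveal that, so check each construct as follows.

1. Run it on high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Include full-length protein.
2. Identify the peaks from electron microscopy class averages. Deletions can move peaks, and mass photometry cannot tell the forms apart.
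3. Where both forms occur, hold the salt at the earlier, open peak for five column volumes. For untagged wild type, that is 0.278 M. Resume the gradient to collect the closed rings.
4. Gel-filter each pool separately and record the proportions.
5. Match ring concentrations, dividing subunit concentration by ten for open rings and eleven for closed. These values are nominal, since open rings can be smaller and small species can outnumber rings at 10 nM protein.
6. Measure annealing in magnesium buffer with 68-nucleotide strands at 0.33 nM, with and without 0.33 nM RPA. Start below one ring per strand and work upward, because excess RAD52 inhibits.
7. Compare open with closed to see whether the advantage holds for you. Then judge each trimmed construct against full-length protein of the same form, preferably open.

Build the reagent from whichever uncrosslinked pool performs best with your probes, and don't make the design depend on the gap explanation.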